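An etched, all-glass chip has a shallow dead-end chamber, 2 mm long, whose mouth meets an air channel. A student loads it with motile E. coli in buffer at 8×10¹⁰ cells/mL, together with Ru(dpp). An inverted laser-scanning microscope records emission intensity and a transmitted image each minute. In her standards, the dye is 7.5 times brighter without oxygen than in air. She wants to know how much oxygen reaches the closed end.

**1. Can she read the answer from the intensity there?**

She cannot. At this density oxygen penetrates roughly 300 µm, so deeper cells lose motility and carpet the floor through which she images. That carpet weakens the signal just as oxygen would. The true bias has not been quantified, but with her dye a halving would make zero read as about 15% of air saturation.

**2. Would correcting for cell density rescue the reading?**

It would not do so reliably. Mixed standards spread cells through the depth, and transmission averages over depth, so neither captures a layer lying beneath the dye.

**3. What should she do instead?**

She should locate the dense, settled zone anew in each transmitted image, zoom in to establish that its cells are still, and mask it. She should convert intensity only between that zone and the mouth, where swimming keeps cells mixed. If this profile declines to about zero at the mask, she can report the closed end as anoxic by inference. Any apparent recovery beyond it points to scattering, since oxygen cannot enter through glass.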